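Membrane-potential dyes are meant to report whether mitochondria are working. Yet bloodstream trypanosomes can lose most of the enzyme that maintains this potential and still stain normally, because they have so much to spare. Restricting the enzyme's fuel exposes the loss, possibly because the few remaining copies cannot cope. Any test that asks little of a system can overlook a large deficit.

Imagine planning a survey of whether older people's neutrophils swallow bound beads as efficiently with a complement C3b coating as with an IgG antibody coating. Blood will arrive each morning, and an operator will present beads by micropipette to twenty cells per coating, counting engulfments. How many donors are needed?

That depends on whether assisted encounters leave room for failure. When modest activity guarantees success, extra activity goes unseen. Here the engulfment count resembles the dye: both coatings can look fully effective, although bound C3b beads enter freely suspended cells less efficiently. Sustained contact or handling may be responsible. Recruiting more donors would only strengthen a misleading tie.

The harder test here requires no drug, just unassisted encounters. Reserve pipettes for studying mechanics. Shake ten fluorescent beads per cell for 10–25 minutes at 37°C, with coating densities matched and below the uptake plateau. Chill each sample, and treat half with a quencher that extinguishes only outside beads. Measure the cells' mean fluorescence by flow cytometry and subtract background. Provided free beads go dark, quenched divided by unquenched signal estimates the fraction swallowed. Pilot this, then calculate donor numbers from the scatter of the within-donor differences.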